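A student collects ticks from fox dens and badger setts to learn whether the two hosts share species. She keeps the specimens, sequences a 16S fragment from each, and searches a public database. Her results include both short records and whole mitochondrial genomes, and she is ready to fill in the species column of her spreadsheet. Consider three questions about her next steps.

Search results arise by pairing a read with similar sequences and displaying whatever names their submitters supplied.

**1. Would 100% identity to a whole mitogenome settle an identification?**

It would not. The record could be misnamed or misassembled, and a perfect match survives any identity filter. If her tick's true species has no correctly labelled 16S entry, no rival hit will alert her.

**2. What should she check before accepting the name?**

She should ensure that all ticks plausible on those hosts locally have several independent 16S references, adding identified vouchers where needed. She should then align only the amplified region and infer a bootstrapped maximum-likelihood tree. Her top hit must cluster with independently identified members of its named species.

**3. What if that hit lies far from all its namesakes?**

She should exclude it pending verification, since her tick might belong to another species complex altogether. The tree alone cannot prove an error, because divergent lineages exist. She should check morphology and COI, keep the specimen, and leave its name provisional until the evidence agrees.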